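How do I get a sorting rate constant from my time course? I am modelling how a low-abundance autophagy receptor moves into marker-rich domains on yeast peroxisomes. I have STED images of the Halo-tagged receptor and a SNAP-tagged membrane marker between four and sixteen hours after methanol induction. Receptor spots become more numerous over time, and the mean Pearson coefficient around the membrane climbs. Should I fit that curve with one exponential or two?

Neither fit would yet give you a sorting rate. Observed r ≈ true r × √(q1 × q2), where each q is the real fraction of a channel's profile variance. Sparse STED dots are mostly detection noise. As receptor accumulates, its q rises, so your curve could climb with no sorting at all.

Reacquire the series with Halo on the membrane marker, where its denser labelling gives a better STED outline, and GFP on the receptor, imaged confocally first. Check registration, extract both profiles along the marker contour, and calculate r against circularly shifted controls. GFP is favoured on observed signal quality rather than a measured bias, so test your earliest time point before committing.

Then see whether r still rises among organelles of similar receptor brightness and size. Single peroxisomes become clusters over such a period, and unresolved neighbours can inflate r, so compare exposed membrane with contacts too.

Model only a trend that survives those checks. It will describe co-distribution at roughly 250 nm, and dim or smaller organelles cannot supply a zero baseline.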